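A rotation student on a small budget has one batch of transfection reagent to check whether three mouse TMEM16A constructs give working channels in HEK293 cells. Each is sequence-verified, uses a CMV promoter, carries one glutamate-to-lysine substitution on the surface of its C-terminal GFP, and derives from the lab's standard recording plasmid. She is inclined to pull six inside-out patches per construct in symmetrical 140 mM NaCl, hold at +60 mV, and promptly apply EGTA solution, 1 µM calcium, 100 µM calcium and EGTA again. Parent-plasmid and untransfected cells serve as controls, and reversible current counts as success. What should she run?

A single charge reversal on the surface of GFP is unlikely to disable TMEM16A. The substitution lies outside the pore and calcium-binding sites, the sequences are verified, and the parent plasmid already serves for recording. The fusion could conceivably misfold, be degraded or stay in the ER, but GFP generally tolerates surface changes, and a shift of two charge units is small grounds for expecting aggregation or sticking to membrane lipids. Even with some retention, CMV-driven expression should deliver enough channels for a yes-or-no answer.

After excision, the patch can lose PIP2 and the current can run down, especially in 100 µM calcium. Prompt application, with 1 µM first, limits that risk, and partial rundown would still leave a recognizable response. A patch can also close into a vesicle, hiding its cytoplasmic face from the calcium, or come from a poorly expressing cell. Either could produce an occasional blank, but six blanks from fluorescent cells would be improbable if the parent patches respond reliably.

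False positives are similarly well covered. Symmetrical NaCl puts chloride reversal near zero, so +60 mV supplies ample driving force. Leak would flow there too, but it should not rise with calcium and disappear on return to EGTA. Endogenous calcium-activated channels could respond reversibly, and these solutions do not distinguish sodium from chloride current. Such currents should, however, be small beside overexpressed TMEM16A and would appear in the untransfected patches. Amplitudes will vary with the number of channels captured, so differences between constructs would mean little, but the question requires no such comparison.

She should run the experiment as proposed, with six patches per construct and both controls. Reversible calcium-activated current clearly above the untransfected level is sufficient evidence of working channels, and all three constructs will most likely show it.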